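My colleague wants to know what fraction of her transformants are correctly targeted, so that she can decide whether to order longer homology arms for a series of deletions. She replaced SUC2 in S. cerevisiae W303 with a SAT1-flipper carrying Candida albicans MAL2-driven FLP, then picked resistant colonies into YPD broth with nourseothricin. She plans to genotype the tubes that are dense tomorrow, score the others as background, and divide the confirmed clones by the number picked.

Using a selective overnight to weed out background is the usual first move, but here it would undermine the estimate. S. cerevisiae with this flipper integrated grows poorly in nourseothricin broth despite growing on selective agar. Thin cultures may hold correct deletions, and counting them as failures could make adequate homology arms look inadequate. The size of the growth defect has not been reported, so she cannot correct for it afterward.

She should return to the transformation plate and streak candidates, regardless of how their tubes look, on YPD agar with 10 or 75 µg/mL nourseothricin. A streak of the parent will show whether the dose is selective. After two to three days at 28–30 °C, she should patch single colonies on fresh selective agar, grow them for a day or two, and scrape cells for PCR across both junctions. Drug-free overnights are a poor substitute, since leaky FLP expression can remove the cassette.

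Her targeting fraction is the number with both junctions correct divided by the number of resistant clones tested. That figure should guide the primer order.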